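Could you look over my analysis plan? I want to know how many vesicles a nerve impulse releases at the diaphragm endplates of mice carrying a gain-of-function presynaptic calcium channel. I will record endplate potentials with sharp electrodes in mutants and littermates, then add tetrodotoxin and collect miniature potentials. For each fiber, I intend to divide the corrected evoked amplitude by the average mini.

First overlay the two genotypes' mini histograms. At fly larval junctions overexpressing certain overactive calcium channels, minis can stay enlarged in tetrodotoxin, possibly because they contain several vesicles. In mice this is only a risk, but it would make you undercount release. If the histograms match, keep your ratio. If mutant minis are larger, lower calcium without tetrodotoxin until most stimuli fail, and locate the first evoked peak above the failures in both genotypes. The approach is workable, though unproven. If the mutant peak is normal and below the mean mini, try it as your divisor.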